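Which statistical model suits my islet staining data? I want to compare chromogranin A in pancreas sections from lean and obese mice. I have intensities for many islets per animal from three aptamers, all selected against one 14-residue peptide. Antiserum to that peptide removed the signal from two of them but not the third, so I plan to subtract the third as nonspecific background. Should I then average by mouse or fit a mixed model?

Either can work if the mouse is your experimental unit, but the subtraction matters more, because you may be subtracting chromogranin A itself. Even a polyclonal serum can concentrate on seven or eight residues, leaving enough of your peptide exposed for another binder.

Find out before modelling. Immobilise the serum's antibodies on protein A beads and prepare washed portions with and without peptide. Offer each the third aptamer, wash, elute and quantify by real-time PCR. A high ratio of recovery with peptide to recovery without suggests that aptamer and antibody bind side by side, provided a blocked aptamer stays at background.

On spare sections, apply 250 nM aptamer premixed with 12.5 µM recombinant chromogranin A. Look for reduced staining, with no reduction for an aptamer against an unrelated protein. Back this up by immunoblotting an aptamer pull-down from pancreas.

If the results agree, analyse the third aptamer as another readout of your protein, remembering that additional targets remain possible. Otherwise, leave it out. In either case, estimate background separately, for example with a scrambled aptamer.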